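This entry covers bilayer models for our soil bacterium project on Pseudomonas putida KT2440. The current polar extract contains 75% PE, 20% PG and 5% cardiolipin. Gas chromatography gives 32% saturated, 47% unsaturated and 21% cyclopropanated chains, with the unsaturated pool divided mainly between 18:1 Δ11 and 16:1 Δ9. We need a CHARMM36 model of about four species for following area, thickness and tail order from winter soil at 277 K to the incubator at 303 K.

Chain percentages come from cleaving the lipids and pooling their fatty acids, so they summarize many different molecules. Rebuilding the membrane from only the largest peaks loses that diversity and can make it too ordered at winter temperatures.

1. Assign every peak to the saturated, unsaturated or cyclopropanated class. Small peaks count because together they shift the totals.
2. Match these classes and the headgroups simultaneously. Calculate each class as Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ the lipid's chains in that class and Nᵢ its total chains. Cardiolipin has four.
3. Allow lipids with no saturated chain. This matters most, because palmitoyl at every sn-1 position would raise our 32% saturation to 50% and invite gel formation.
4. Use oleoyl (18:1 Δ9) for the unsaturated class and cy17:0 cis-9,10 for the cyclopropanes. Kinks near mid-chain disturb packing more than those at position 11, which offsets the missing variety.
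5. For this batch, use 57% POPE, 18% dioleoyl PE, 20% PG with two cy17:0 chains, and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. Every 100 lipids then carry 67 saturated, 98 unsaturated and 45 cyclopropanated chains, matching the analysis.
6. Run a full-composition reference alongside it at several temperatures, with microsecond replicates at 277 K. The approach was developed for E. coli lipids and other labs' results are mixed, so check it for this extract.
7. Compare values and slopes of area, thickness and trans dihedral fraction against temperature. A bend at the cold end signals ordering, and a trans fraction near 65% suggests partial gel. A cold thickness excess of up to about 0.02 nm is expected.
8. Keep the full composition for permeability, compressibility and lipid sorting around proteins, because the compensation is only structural. Revalidate if you change force field, since the substitution overshoots the area in Martini 3.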